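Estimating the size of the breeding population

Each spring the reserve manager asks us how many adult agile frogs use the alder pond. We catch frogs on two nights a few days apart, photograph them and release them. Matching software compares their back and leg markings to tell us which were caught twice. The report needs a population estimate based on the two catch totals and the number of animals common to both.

1. Rinse each frog, then transfer it to a plain tub of shallow, clean, amphibian-safe water. Debris and patterned backgrounds create false features.
2. Submerge it briefly for the photograph. Drying and shading leave shadows from muscles and bumpy skin, which mislead the software. Water largely removes both shadows and gloss.
3. Meanwhile, have a partner hold the ankles and ease the legs backwards, untwisted and slightly flexed, with markings uncovered. Sitting conceals pattern, and swimming changes the pose. Steps 2 and 3 matter most.
4. Photograph the whole back and legs squarely through calm water, shaded and without flash, to avoid distortion and reflections.
5. Inspect ten candidates per query until verified recaptures show that fewer suffice. The method's support comes from indoor, within-season work on one population.
6. Calculate N = (M + 1)(C + 1)/(R + 1) − 1, where M and C are the catches and R counts frogs caught twice. This assumes a closed population and equal catchability. Overlooking a fifth of recaptures inflates N by roughly a quarter.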